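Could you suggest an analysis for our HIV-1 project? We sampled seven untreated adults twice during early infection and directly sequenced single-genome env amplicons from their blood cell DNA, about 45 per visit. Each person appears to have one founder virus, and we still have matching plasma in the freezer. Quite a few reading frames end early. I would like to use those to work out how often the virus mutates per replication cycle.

Begin with host editing, because APOBEC3 can generate most of the stops in cellular DNA. A raw tally would blend that process with copying errors.

Align each sequence to its founder consensus and look for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If you see this, give those target sites their own rate. They are hit independently even in samples as small as yours, so merge matches there only with evidence of descent, such as shared linked mutations outside hotspots.

At the remaining sites, a match usually means inheritance, since defective genomes can persist. Combine both visits for each person and count each position and substitution once. Add these counts across people to obtain N.

For T, total the possible stop-creating substitutions at those same sites over all genomes, including identical ones. Report μ = 3N/T with an exact Poisson interval, alongside the repeats and the unmerged estimate. The rate may still run high, because lone stops can also be inherited.

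Your plasma offers a useful check, as edited stops are much rarer there.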